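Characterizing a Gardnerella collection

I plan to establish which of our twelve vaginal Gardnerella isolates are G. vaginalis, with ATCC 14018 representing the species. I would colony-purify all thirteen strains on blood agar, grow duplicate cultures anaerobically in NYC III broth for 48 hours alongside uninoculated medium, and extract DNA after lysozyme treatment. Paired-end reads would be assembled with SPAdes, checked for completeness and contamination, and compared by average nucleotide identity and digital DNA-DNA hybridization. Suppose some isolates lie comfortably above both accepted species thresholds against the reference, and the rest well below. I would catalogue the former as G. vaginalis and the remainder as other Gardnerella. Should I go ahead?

Much depends here on whether one reference can represent the species. Gardnerella is diverse, and many strains historically called G. vaginalis belong to other species, so an arbitrary reference could mislead. ATCC 14018, however, is the type strain, which makes it the correct anchor for the name. Sequencing it alongside your isolates also provides a control for the whole workflow.

Mixed cultures are a plausible concern because several Gardnerella species can share one vaginal sample and form similar colonies. Colony purification, duplicate cultures and assembly contamination checks make a substantial unnoticed mixture unlikely. The serum and yeast components of NYC III could contribute DNA, but the uninoculated medium helps expose background, and unrelated sequences would not align to the reference to inflate identity. Incomplete lysozyme lysis would mainly reduce yield from a pure culture, with any serious consequence showing up as a poor assembly.

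Closely related Gardnerella species can sit near the usual boundaries of about 95 to 96% nucleotide identity and 70% digital hybridization, where the two measures may disagree. Your supposed results avoid that difficulty because both place every isolate well to one side. Ordinary draft fragmentation or differences in accessory genes should not move a good assembly across such a gap.

Low similarity to the reference would not itself establish membership of the genus or identify another species. You are starting with a Gardnerella collection, though, and leaving the remainder unnamed at species level, so additional type strains are unnecessary for your question.

I would go ahead as planned. With that clear separation, I am confident that the risk of misassigning isolates between G. vaginalis and other Gardnerella is small.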